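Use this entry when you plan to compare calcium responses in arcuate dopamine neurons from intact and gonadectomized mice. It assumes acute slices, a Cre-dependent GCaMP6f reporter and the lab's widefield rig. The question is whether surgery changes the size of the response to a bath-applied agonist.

1. Pilot both groups with your strongest stimulus. Gonadectomy makes arcuate kisspeptin neurons severalfold brighter at rest in GCaMP6f reporter slices. This is unproven for dopamine neurons, so check resting brightness and clipping.
2. Keep one setting only if all peaks fit and the dimmer group clearly exceeds noise, because either failure distorts amplitudes.
3. Otherwise, fix exposure and gain and match baselines by adjusting each slice's illumination, logging the power. Start with the 90th-percentile pixel below 30% of camera range to leave room for responses.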